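Small, unequal data loss can change a saccade comparison

When one group loses more eye-tracking samples than another, a significant difference in saccade duration or amplitude can become inconclusive once loss enters the model. This happens even when most recordings lose about 1% of samples or less and the worst lose around 10%. Relying on an exclusion cutoff therefore misleads, because every recording can pass while group remains entangled with tracking quality.

One untested explanation is that gaps cut or remove long saccades, so the group with more loss appears to make shorter, smaller ones. Alternatively, more restless participants may both make shorter saccades and lose more samples, in which case adjustment removes part of a real difference.

Where loss differs, report the group effect both with and without adjustment for each participant's percentage of invalid samples, trying it first as a continuous covariate. Do this even if the clinical condition causes the loss, because such loss could still distort the measurement. The two fits have not been compared for accuracy, so treat the adjusted one as a sensitivity analysis.

Whenever you compare saccades between groups, compare their loss separately for each task. If it differs, compare the two fits' group estimates and confidence intervals. If these barely change, report that the difference survives adjustment for overall loss, which does not capture when gaps occur. If the estimate shrinks substantially or becomes inconclusive, or the groups do not overlap in loss, say that this analysis cannot separate the difference from tracking quality. Both explanations predict a weaker effect, so weakening does not prove an artifact.

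This sensitivity is established for children with and without ADHD doing a virtual reality search task with a 90 Hz headset tracker, where the difference in fixation duration nevertheless survives adjustment. Children with ADHD also show shorter, smaller saccades during virtual household chores when loss is similar between groups, so the saccade difference may well be real. Check other populations and trackers too.

Use the ordinary unadjusted comparison when groups have similar amounts and patterns of loss, or when the outcome does not depend on the eye tracker. A nonsignificant loss term is no reason to drop the adjusted fit, because the group difference can still become inconclusive. When saccades are the outcome and loss is unequal, report both fits, even if every recording passed exclusion.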